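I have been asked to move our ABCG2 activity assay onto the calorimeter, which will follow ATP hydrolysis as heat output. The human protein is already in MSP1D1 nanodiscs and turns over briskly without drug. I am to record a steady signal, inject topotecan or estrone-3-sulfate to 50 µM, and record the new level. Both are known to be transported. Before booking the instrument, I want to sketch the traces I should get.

My liposome instincts say both traces should rise, but in these discs I should sketch less heat with topotecan and more with estrone-3-sulfate. The signal follows v = (1 − f) × v_empty + f × v_loaded, where f is the drug-bound fraction. Nanodiscs speed the empty cycle past the topotecan-loaded one, whose closure is probably slowed by the bulkier drug. The smaller substrate still has room to accelerate it.

The evidence is narrow, so I will titrate both, subtract dilution heats, and repeat with fresh discs and proteoliposomes. A downward step will not mean that topotecan has stopped being a substrate.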